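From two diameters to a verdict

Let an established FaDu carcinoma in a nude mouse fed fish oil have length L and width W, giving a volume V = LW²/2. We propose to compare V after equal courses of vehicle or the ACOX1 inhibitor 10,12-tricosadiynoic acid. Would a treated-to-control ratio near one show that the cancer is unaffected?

Calipers measure a sum: V = living cancer + dead tissue + stroma + fluid. Equal sums do not require equal first terms, so cancer cells need their own measurement. Indeed, in this model on fish oil, the inhibitor reduces non-necrotic cancer cells in sections without detectably changing V. Replacement by fluid and debris is only one possible explanation.

Therefore, section both groups' tumors, stain nuclei and the carcinoma marker pan-keratin, and count non-necrotic, positive cells over whole, coded sections. Recut if differences follow tears. Report the treated-to-control count ratio beside the volume ratio.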